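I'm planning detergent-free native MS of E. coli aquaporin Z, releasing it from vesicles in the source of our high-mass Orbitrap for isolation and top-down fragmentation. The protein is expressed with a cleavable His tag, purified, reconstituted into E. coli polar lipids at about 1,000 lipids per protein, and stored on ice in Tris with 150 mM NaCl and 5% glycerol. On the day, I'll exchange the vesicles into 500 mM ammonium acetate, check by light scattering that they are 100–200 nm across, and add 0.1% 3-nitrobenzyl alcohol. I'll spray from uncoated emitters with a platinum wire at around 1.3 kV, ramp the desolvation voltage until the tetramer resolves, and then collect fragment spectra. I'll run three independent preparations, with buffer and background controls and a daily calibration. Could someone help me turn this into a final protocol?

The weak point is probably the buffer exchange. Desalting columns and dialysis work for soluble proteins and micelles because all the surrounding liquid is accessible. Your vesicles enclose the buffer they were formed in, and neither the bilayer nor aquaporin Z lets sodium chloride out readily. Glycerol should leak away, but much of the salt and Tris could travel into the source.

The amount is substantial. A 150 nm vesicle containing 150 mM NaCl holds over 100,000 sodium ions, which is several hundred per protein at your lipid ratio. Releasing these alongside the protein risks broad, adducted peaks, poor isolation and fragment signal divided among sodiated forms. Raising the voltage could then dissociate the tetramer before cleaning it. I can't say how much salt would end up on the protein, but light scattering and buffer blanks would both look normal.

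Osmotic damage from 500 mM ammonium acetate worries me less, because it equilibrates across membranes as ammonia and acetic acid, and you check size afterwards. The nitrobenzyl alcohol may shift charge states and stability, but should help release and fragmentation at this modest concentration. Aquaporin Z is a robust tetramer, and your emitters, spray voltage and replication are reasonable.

Would the planned run reveal this problem before it cost you much? The blanks would not, but the protein spectrum would. The count of enclosed ions says little about how many stay bound after desolvation, whereas adduction should appear as tailing on the tetramer or 22 Da steps on released monomers. You can therefore look for it in the first preparation without redesigning purification and storage. The additive also suits your sample, since at 1,000 lipids per protein there is plenty of lipid to disperse.

Keep the protocol as written. Exchange thoroughly into 500 mM ammonium acetate, confirm the 100–200 nm size and add 0.1% 3-nitrobenzyl alcohol. Calibrate, run your controls and spray at about 1.3 kV, using the lowest desolvation voltage that resolves the tetramer. Inspect the first spectra for sodium, and only if it obscures the peaks, extrude in ammonium acetate and exchange again. Then isolate and fragment the tetramer from all three preparations.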